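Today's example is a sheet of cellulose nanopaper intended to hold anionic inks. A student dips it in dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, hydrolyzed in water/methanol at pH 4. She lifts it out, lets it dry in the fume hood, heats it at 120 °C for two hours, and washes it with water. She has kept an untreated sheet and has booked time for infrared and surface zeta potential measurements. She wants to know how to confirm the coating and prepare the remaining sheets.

A quick verdict that pH 4 must have ruined this sheet would misread her procedure. There is a real failure with this reagent, and it occurs when fibrils go from an acidic bath into a wash before they are cured. Condensation is slow at pH 4, which is probably why the silane rinses away. For that sequence, you would react near pH 8 for about a day and put up with some aggregates.

Now follow her sheet. It goes from the bath to the hood to the oven, and only then into water. Evaporation leaves the silane on the cellulose, and heat drives condensation before any wash can remove it. The acid is doing its usual job of keeping the bath usable. Raising the pH would risk putting particles on a surface she wants to print on.

So she should carry on conventionally. First, she washes the cured test sheet with ethanol to remove loose reagent, and dries it. She gives the untreated sheet the same heating and washing.

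Second, she records both infrared spectra, looking for added alkyl absorption near 2850 and 1467 cm⁻¹.

Third, she measures both zeta potentials in the same electrolyte at the same pH. A successful coating will read positive while plain cellulose reads negative. We cannot promise retention on every kind of cellulose, and these checks settle it for hers.

Fourth, if the sheet passes, she prepares fresh pH 4 solution and dips, dries, cures and washes the others in that same order. She writes the order into her protocol so that nobody adds an early rinse.

Finally, she describes the product as having a wash-resistant cationic coating. She cannot claim bonds to cellulose, because deposited polysiloxane would give the same signals.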